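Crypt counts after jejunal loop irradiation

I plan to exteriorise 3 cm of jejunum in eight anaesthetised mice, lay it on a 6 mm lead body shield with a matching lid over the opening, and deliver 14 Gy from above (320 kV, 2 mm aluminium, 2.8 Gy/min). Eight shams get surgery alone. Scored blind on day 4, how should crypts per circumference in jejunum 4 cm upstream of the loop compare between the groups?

Your upstream segment stays inside the abdomen, so the first question is how much of the beam can reach it. At 320 kV with only aluminium filtration, most photons are well below the peak energy, and 6 mm of lead should transmit roughly 1% or less, around 0.1 Gy. Photons could also enter through the opening or scatter in from the loop and platform, but your lid blocks the direct route and the loop is a very small scattering mass. With the flanks reasonably covered, I would estimate a few tenths of a gray at most.

That dose could cause some early apoptosis in crypts, but your count falls only when a crypt loses all its regenerating cells. This takes roughly 8 Gy or more, over ten times the likely leakage. Surviving cells will have replaced minor losses by day 4.

Injury could also travel indirectly, through inflammation, reduced feeding or partial obstruction at the damaged loop. These might alter villus height, crypt depth or proliferation upstream, but they are unlikely to remove whole crypts in four days, and your shams cover the effects of handling. At scoring, modest changes in crypt size would only slightly alter the chance of a crypt appearing in a section.

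You should find essentially the same count in both groups, roughly 100 to 150 crypts per circumference depending on strain and scoring criteria. Heavy crypt loss should be confined to the exposed loop. Mark its ends at surgery so that you can measure the 4 cm from the true field edge.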